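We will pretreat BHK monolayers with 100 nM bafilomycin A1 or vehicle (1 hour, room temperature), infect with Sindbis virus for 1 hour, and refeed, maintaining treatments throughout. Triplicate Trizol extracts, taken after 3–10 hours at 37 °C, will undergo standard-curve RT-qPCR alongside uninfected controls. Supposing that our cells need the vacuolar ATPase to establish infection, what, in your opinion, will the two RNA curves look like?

The curves should separate widely. Viral RNA in vehicle-treated cells should climb steeply, probably by a few orders of magnitude towards 10 hours, while RNA in bafilomycin-treated cells should stay near the input level or rise only weakly and late. Uninfected controls should give no specific signal.

Sindbis normally enters by endocytosis, and endosomal acidification triggers the fusion that releases its genome. If these cells need the vacuolar ATPase to establish infection, inhibiting it leaves few genomes able to replicate. In vehicle-treated BHK cells, replication is rapid and should already be under way at the earliest samples.

The room-temperature pretreatment might seem to weaken the inhibition, but bafilomycin crosses membranes without needing endocytosis and inhibits the pump at low nanomolar concentrations. An hour at 100 nM provides a generous margin, and the drug remains present during infection and after refeeding, so there is no washout period in which waiting virions could enter. Both groups also share the same temperature history.

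The treated curve will not sit at zero, because Trizol recovers RNA from virions bound to the surface or trapped in endosomes, and RT-qPCR counts those genomes too. That contribution is roughly the same in both groups and does not amplify. The gap will therefore be smallest at 3 hours and grow as the controls replicate, and triplicate extracts should readily resolve it.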